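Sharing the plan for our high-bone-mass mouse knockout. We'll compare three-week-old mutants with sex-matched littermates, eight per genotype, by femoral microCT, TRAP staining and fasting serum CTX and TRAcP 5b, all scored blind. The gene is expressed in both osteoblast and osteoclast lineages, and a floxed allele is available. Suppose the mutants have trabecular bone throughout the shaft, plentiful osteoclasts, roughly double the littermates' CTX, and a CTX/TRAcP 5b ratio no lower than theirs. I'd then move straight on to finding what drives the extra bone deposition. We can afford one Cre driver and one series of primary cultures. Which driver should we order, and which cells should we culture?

Do these results show that resorption works? At first they seem to. CTX is high, and its ratio to TRAcP 5b is preserved. Fasting, littermates and blinding make feeding, age and scoring bias unlikely explanations.

But when does CTX track osteoclast performance? It does so best when the skeletons being compared have similar amounts of bone. These don't. The mutants have far more surface and plenty of osteoclasts, so weak activity at many sites could still raise the total. At three weeks, rapid growth also contributes heavily to collagen turnover. Does the ratio correct for that? Only if TRAcP 5b reports cell number, and CTX reports effective bone removal, equally in both genotypes. A gene expressed in osteoclasts could disturb either link. Neither marker shows that mineralized tissue is being cleared where it should be.

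What does the anatomy say? A growing femur keeps its shaft open because osteoclasts remove the spongy bone left behind by the growth plate. Trabeculae throughout the shaft suggest that this removal has failed. With plentiful osteoclasts, that looks like osteopetrosis with cells that form but work poorly. Could excess deposition do it? It can, as with strong PTH receptor signaling in osteoblasts, and that would also raise CTX. So I can't exclude it. Still, at this age I trust the uncleared shaft more than the serum ratio.

I favor an osteoclast defect, with moderate confidence. Before paying, stain your existing sections with safranin O. Cartilage cores persisting in midshaft trabeculae would support this reading, while woven bone and fibrosis without cores would send me to osteoblasts.

Unless that stain surprises us, order LysM-Cre. I prefer it to Ctsk-Cre, which also acts in periosteal cells and osteocytes. Culture osteoclasts from mutant and littermate spleens, since marrow will be scarce. Grow them with M-CSF and RANKL on bone slices, and measure resorption per osteoclast.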